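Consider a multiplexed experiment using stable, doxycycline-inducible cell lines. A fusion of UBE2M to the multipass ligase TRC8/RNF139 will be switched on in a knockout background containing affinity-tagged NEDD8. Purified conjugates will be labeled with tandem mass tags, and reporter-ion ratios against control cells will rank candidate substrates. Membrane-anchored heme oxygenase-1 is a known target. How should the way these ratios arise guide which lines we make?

The natural first choice is a single line carrying TRC8 minus its RING, since that should preserve location and binding. Follow the signal back, however.

A reporter intensity reflects purified protein, which is background plus whatever the fusion bound and successfully tagged. With comparable backgrounds, the ratio is roughly (background + fusion-dependent tagging) / background. Poor transfer therefore pushes even a true substrate toward one, however precise the instrument.

Keeping the membrane region doesn't ensure transfer. In transfected cells, RING-deleted AMFR fused to UBE2M is expressed but labels little, while its short cytosolic CUE and CUE+G2BR fusions label more and reach a membrane-anchored substrate. With no known cause, that order cannot be assumed for inducible TRC8.

It follows that you should make short, RING-free cytosolic fusions along with the long version. Induce them together and blot for expression, total conjugates and modified heme oxygenase-1, against unfused TRC8. Indiscriminate tagging also raises ratios, so include free UBE2M and a binding-defective fusion.

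Give screening channels to fusions that increase total conjugates and modify heme oxygenase-1. Redesign if none meets both conditions.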